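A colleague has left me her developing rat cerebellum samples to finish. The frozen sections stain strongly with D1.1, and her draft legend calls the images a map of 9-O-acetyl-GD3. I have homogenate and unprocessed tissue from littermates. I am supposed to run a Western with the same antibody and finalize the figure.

I shouldn't count on a blank membrane. Proteins can bear sugars resembling the ganglioside's, and their 9-O-acetyl sialic acid can persist through electrophoresis and blotting. Pre-B leukemia lysates give numerous D1.1 bands, among them one at roughly 100 kDa ascribed to sialylated nucleolin and one at roughly 75 kDa. Those sizes may not carry over to rat brain, so I'll probe the full lane alongside an isotype control. The legend will say "D1.1 immunoreactivity," and I'll confirm the lipid separately by thin-layer immuno-overlay of an extract never exposed to alkali.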